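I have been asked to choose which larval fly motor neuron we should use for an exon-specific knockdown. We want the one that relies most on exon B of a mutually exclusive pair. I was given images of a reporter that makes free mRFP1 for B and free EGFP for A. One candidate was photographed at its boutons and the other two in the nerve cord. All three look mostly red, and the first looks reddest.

Before ranking anything, I notice that my apparent winner is the only cell measured at its terminals. Terminals can exaggerate the dominant exon even when the fluorophores diffuse freely, so its lead might come entirely from where we looked. This is known from just one gene, and there is no correction factor I could borrow.

I therefore need somata and boutons for all three candidates, at fixed settings. I also need the construct with the colors exchanged. For each cell and compartment, I will take red/green from our present line as R1 and green/red from the new one as R2, then use sqrt(R1 × R2) as B:A. I will rank somata against somata, and separately boutons against boutons.

Could boutons simply make red easier to detect? I can check by computing log2[(bouton B/A)/(soma B/A)] per larva in each line. Matching signs would point to the exon, and opposite signs to the fluorophore.

Even then I am counting accumulated reporter, so I want endogenous RNA measurements before we commit to a cell.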